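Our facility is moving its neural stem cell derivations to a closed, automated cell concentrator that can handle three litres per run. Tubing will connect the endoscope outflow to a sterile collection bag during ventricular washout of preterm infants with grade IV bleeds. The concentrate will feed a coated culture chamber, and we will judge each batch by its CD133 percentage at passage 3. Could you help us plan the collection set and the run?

Most people would fill one bag and concentrate everything, since the machine can cope. That would probably cost purity, because wash-derived cultures reach only about a quarter CD133-positive, while undiluted CSF gives over twice that share. Neither concentration nor expansion can be relied on to compensate.

Fit a stopcock and 50 mL syringe upstream of the bag. Have the surgeon aspirate gently before irrigation starts, then isolate the syringe. Process its contents alone and seed a suitably small chamber. Evidence is sparse, so validate against separately cultured bag contents at passage 3.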